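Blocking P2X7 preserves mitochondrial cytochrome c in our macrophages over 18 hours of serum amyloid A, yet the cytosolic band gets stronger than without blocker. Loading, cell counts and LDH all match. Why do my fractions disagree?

My best bet is that the blocker keeps released cytochrome c inside the cells. The cytosolic band reflects what leaves mitochondria minus what is exported or degraded. Microglia appear to export cytochrome c in microvesicles, with loading dependent on P2X7. If your macrophages do too, the blocker could reduce mitochondrial release while reducing export even more. Matching LDH argues against lysis, but doesn't exclude export.

Alternatively, blocked cells may simply contain more cytochrome c through greater synthesis, more mitochondria or slower degradation. The third possibility is leakage during fractionation, because a fixed percentage escaping from better-stocked mitochondria gives a stronger cytosolic band.

The quickest test is to account for the whole pool. Run untreated, blocker alone, SAA and SAA plus blocker at about 4, 8 and 18 hours. Spin the medium at 800 g for 10 minutes, returning those cells to the harvest, then at 10,000 g for 30 minutes to collect microvesicles. Blot whole-cell lysate, cytosol, mitochondria and vesicles as known cell equivalents, since total vesicle protein won't reveal a change in cargo. Concentrate the remaining medium on a 3 kDa filter, and measure cytochrome c by ELISA with and without detergent, since smaller vesicles can hide it. Use the same low-serum medium throughout and include a cell-free blank.

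Compare the groups by percentage loss of mitochondrial cytochrome c, normalised to VDAC or COX IV, against each one's own control without SAA. Call this net depletion unless the other fractions account for it.

If the blocker lowers extracellular cytochrome c while the combined total stays similar, retention explains your result. If the total rises, check TOM20 or citrate synthase for mitochondrial mass and CYCS mRNA for expression, then try MG132 or bafilomycin during the last four hours to test degradation. Cytosolic cytochrome c in the blocker-only sample, or a matrix marker in the cytosol, should prompt you to titrate down the digitonin or homogenisation. Outer membrane damage can occur without matrix leakage, so use cytochrome c and TOM20 staining of fixed cells as the independent check.

Before attributing the effect to P2X7, confirm it with a second antagonist, such as A-740003, or knockout cells. This matters particularly if you used oxidised ATP or Brilliant Blue G, which both have other targets.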